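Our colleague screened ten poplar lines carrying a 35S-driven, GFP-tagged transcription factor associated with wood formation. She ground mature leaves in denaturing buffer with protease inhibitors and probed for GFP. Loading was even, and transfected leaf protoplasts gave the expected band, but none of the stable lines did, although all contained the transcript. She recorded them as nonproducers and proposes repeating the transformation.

The lines should be kept until she has blotted the tissue where the native gene is most active, probably developing xylem. Leaves can destroy a transcription factor that accumulates elsewhere in the same plant, even under 35S.

Her precautions leave this possibility open. Denaturant and inhibitors protect only protein still present at harvest. Transfected protoplasts probably carry enough plasmid to outpace turnover, so they do not show that stable leaves are suitable.

She should confirm the native expression peak, propagate spare plants for cutting, and run that tissue beside leaves with corresponding nontransgenic samples. If it gives a specific band, she should rescreen all ten lines there at equal developmental age.

To investigate the blanks, she should incubate leaf protoplasts from a stable line in 50 µM MG132, with a parallel DMSO control, and harvest at zero, two and four hours. Recovery only with MG132 would point to the proteasome.

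The precedent is slight, so these checks must settle whether the explanation applies in poplar. Any positive line also needs its activity compared with an untagged construct.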